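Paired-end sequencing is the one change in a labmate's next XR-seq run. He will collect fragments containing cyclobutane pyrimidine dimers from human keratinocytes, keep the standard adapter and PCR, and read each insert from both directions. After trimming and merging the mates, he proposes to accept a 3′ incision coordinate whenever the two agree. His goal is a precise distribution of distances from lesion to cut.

Discard every merged read whose next three reference bases, beyond the 3′ end and on the excised fragment's strand, match the first three bases of the 3′ adapter. Do so at all lengths, and screen any background positions the same way. In human dimer libraries with this adapter, short reads have that flank far in excess of chance, and too many carry lesions very near their 3′ ends. Agreement between mates cannot vouch for an incision, because both come from the same amplified molecule. The exclusion removes a good share of the anomalous reads, although not all.

Why do they arise? Mispriming during PCR is the likely cause. KAPA HiFi can amplify a synthetic template that lacks the adapter but ends in those three bases, and in a library such bases would be trimmed off as adapter. Overzealous trimming software could produce the same pattern, so a different polymerase might not cure it. The decision is the same under either explanation, since both leave the telltale bases in the adjacent reference. He should add the filter between alignment and distance calculation.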